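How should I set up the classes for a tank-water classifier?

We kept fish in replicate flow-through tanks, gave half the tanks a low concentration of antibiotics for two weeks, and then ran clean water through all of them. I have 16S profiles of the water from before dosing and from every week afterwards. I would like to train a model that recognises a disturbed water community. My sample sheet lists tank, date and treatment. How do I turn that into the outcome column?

Best answer: Let each date's comparison with its controls decide. Marking everything after the first dose as disturbed assumes a lasting shift. Fish skin can stay altered, but water can resemble controls within a week of washout, and a low dose may need two weeks to show. Control-like positives invite false alarms and encourage the model to memorise tanks.

Set aside your test tanks. In the rest, equalise read depth, calculate Bray–Curtis dissimilarities, and run PERMANOVA separately for each date, permuting whole tanks. Use same-day controls, since untreated water drifts too. Check whether treated-to-control distances exceed both control-to-control distances and the gap between groups before dosing.

Baseline and control samples are undisturbed. The last exposure day is disturbed once divergence is confirmed. Water a week or more into washout gets "no detectable disturbance" unless excess divergence remains. Omit ambiguous dates, especially early ones, and store exposure history separately.

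These timings rest on thin evidence, so check that scores in your test tanks rise with exposure and fall afterwards.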